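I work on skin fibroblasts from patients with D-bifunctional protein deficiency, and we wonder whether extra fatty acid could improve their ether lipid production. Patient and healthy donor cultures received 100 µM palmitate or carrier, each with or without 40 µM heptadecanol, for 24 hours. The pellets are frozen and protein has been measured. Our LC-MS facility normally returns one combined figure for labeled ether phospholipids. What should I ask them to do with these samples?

Ask for individual species, with phosphatidylethanolamine (PE) and phosphatidylcholine (PC) kept apart. When peroxisomal beta-oxidation is missing, palmitate can nearly normalize ether PE labeling yet do nothing for ether PC. It can also depress ether PC in healthy cells. One figure would blend real recovery with an unresponsive class and compare it with a lowered reference.

1. Have the facility add PE(14:0/14:0) and PC(14:0/14:0) before extraction.
2. Make PE(O-39:7) your deciding measurement and PC(O-37:4) your secondary one.
3. Multiply each marker-to-class-standard area ratio by the standard amount and divide by mg protein. Then deduct the value from matching cultures without heptadecanol.
4. Ask whether palmitate raises the corrected PE signal within each patient line. Compare the level reached with both carrier-treated and palmitate-treated donor cells.

The evidence for this split is limited to HeLa cells at one dose and time, so your fibroblasts may differ. Examine both classes, verify in a short time course that the markers are plentiful and increasing, and see whether other labeled ether PE species follow your main marker.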